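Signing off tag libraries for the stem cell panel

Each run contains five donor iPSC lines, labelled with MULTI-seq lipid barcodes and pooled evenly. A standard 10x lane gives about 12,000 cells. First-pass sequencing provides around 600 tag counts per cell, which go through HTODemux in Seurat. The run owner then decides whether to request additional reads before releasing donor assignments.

1. Skip top-ups above about 100 counts unless background is high. Greater depth can turn HTODemux's correct singlets into false doublets.
2. Assign donors with deMULTIplex2 or CellBouncer's demux_tags, which tolerate depth better.
3. Expect roughly 7.7% called doublets: 0.8% per thousand cells × 12 × 4/5. The last factor excludes same-donor pairs, which tags miss.
4. Check disputed doublets for two genotypes, because evidence for the depth effect remains limited.
5. Look for missed doublets and lost cells after any switch. Relaxed hashedDrops and hashSolo can admit doublets, and default hashedDrops can leave singlets unassigned.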